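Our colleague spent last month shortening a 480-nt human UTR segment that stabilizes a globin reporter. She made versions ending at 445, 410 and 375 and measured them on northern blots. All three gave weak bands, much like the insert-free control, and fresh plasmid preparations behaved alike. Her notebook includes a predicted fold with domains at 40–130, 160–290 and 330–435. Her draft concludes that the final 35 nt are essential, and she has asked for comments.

Calling those 35 nt essential could make the element appear over 150 nt too long and direct mutagenesis at sequence it does not need. None of her cuts eliminates the last domain. If that domain is dispensable, its leftovers may still mispair with the core. Even the cut at 445, outside the stem, could change the fold. The three failures may therefore share one artifact, which fresh plasmid would faithfully repeat.

I recommend the following work.

1. Above all, cut past the entire last domain, with endpoints at 325, 317 and 310. Also remove the middle domain, with endpoints at 155, 147 and 140. Probe the structure first if the prediction is doubtful.

2. Correct the bands for loading and compute (construct − insert-free)/(full length − insert-free). Let the spread of the controls determine what counts as active.

3. Assign the boundary from the shortest construct that works reproducibly, preferably alongside working neighbors. Success shows that the missing sequence is unnecessary in this reporter, regardless of longer constructs that fail. Finish only when further cuts, including removal of the next complete domain, remain inactive.

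4. Map the 5′ side likewise, then join the trims, since the ends may be redundant.

5. Inhibit the relevant decay pathway. The unprotected reporter should rise, while reporters protected by the full segment or the core should change little.

6. Only then mutate the core. Compare internal deletions with equal-length scrambles and with length added back at either end. Rescue implicates length or spacing.

7. Try the core and the full segment at a second position, where flanking sequence may be needed.

Nobody knows how often deeper cuts restore activity, and junction or spacing effects could explain it as well as misfolding. If all her deeper constructs fail, she can keep her boundary.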